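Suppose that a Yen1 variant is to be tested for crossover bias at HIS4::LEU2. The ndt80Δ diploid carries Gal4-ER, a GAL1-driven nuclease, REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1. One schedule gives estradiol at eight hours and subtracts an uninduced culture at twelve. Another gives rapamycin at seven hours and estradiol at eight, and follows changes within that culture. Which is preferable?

Rapamycin might be expected to disturb sporulation through TOR, but tor1-1 makes this strain resistant. The more important difference is whether precursors are still being produced during the measurement. If they are, an added activity can compete with their usual fate, and the control overstates the background in the treated sample.

Under the first schedule, the arrested cells continue making breaks and repairing many as noncrossovers. The nuclease probably captures some of those intermediates early. Too many noncrossovers are then subtracted, and even an unbiased variant can appear crossover-specific.

Choose the second schedule, which lets junctions form normally and then ends breakage by drawing Rec104 out of the nucleus. Add 1 µg/mL rapamycin when 80–85% of cells are fully synapsed. Confirm that junctions and both products plateau with rapamycin alone, delaying induction if necessary. Then sample, add 4 µM β-estradiol, and divide the subsequent crossover increase by the noncrossover increase.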